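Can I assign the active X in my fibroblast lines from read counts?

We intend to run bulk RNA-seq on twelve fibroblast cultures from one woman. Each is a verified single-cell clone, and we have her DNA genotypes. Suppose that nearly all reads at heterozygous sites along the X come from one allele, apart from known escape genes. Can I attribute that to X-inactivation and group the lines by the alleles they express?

Compare the expressed alleles across lines at the sites her DNA shows to be heterozygous. Lines expressing the same alleles share an active X.

X imbalance needs more caution in public bulk tissue data, where a small minority of samples are also imbalanced on autosomes and the ratio cannot be taken as a proportion of cells. Your cultures, however, are verified clones. Every cell inherits its founder's inactive X, so expression from one copy along the chromosome is exactly what inactivation produces. Go ahead and group the lines as planned.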